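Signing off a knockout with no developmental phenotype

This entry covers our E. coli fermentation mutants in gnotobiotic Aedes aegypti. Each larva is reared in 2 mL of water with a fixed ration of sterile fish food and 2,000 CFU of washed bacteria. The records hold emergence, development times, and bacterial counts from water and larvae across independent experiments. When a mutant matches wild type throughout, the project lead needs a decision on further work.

A normal result can mislead when wells start near 10⁸ CFU/mL, probably because larvae feed on cells grown in rich medium. These wells start at 2,000 CFU in 2 mL, or 10³ CFU/mL. Nearly all the bacterial biomass therefore forms on the larval diet, and the ordinary reading applies.

1. Check the controls. Wild type should yield adults reliably and axenic larvae should stall, which shows that development depended on the added bacteria.
2. Compare adulthood using a binomial mixed model with a random effect for experiment, because larvae from one run share conditions.
3. Report the estimated difference with its confidence interval, so that readers can see how large a defect remains possible.
4. Attach development times, stalled larvae, pupal deaths and bacterial counts, since emergence alone does not describe delays or colonization.
5. If the interval excludes a defect worth pursuing, record that the gene was not detectably required on this diet and move on. No repeat at another dose is needed, because the inoculum was too small to be a meaningful food source.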